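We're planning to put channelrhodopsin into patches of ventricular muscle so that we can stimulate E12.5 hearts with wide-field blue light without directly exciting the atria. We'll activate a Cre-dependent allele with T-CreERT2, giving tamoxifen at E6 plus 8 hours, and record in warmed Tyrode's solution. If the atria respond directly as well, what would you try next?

Your targeting rests on catching the first of two groups that turn on the same gene in quick succession. A drug that stays for a day reaches both, and may favour whichever makes more recombinase.

T is stronger when atrial progenitors leave the streak, which is probably why this timing activates a reporter about three times as completely there as in ventricles. You could be pacing chiefly from the atria. Advancing the dose to E5 yields sparse recombination and isn't known to spare them.

I would stop relying on clearance and use Foxa2-CreERT2, which is absent from the atrial lineage. Induce at E6 plus 21 hours and inspect the atria for expression at E12.5. Mask the outflow tract, which also labels. Reporter coverage is only about 10% of ventricle, with some hearts negative, so pilot whether that suffices for pacing.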